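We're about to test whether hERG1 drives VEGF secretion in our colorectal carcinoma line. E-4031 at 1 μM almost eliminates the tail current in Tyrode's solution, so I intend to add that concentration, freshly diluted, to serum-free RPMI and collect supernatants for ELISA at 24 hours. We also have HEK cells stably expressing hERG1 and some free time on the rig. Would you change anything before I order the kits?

Use that rig time to test the drug in RPMI first. Fresh dilution and omitting serum don't guarantee block, because medium can strip away much of a blocker's activity within minutes. You could get a false negative. The evidence is slim, and E-4031 may be unaffected, so let the recordings set your dose.

Make 1, 3, 10 and 40 μM in fresh Tyrode's, in RPMI incubated for 15 minutes, and in RPMI left on carcinoma cells for 24 hours. Include drug-free medium. On your HEK cells, measure tails at −120 mV after 10 seconds at 0 mV, and compute block as 100 × (1 − tail with drug / tail without drug).

If 1 μM holds up, keep it. Otherwise, extend the secretion series to a dose that blocks strongly after 24 hours, and check that VEGF per cell follows block. High doses may hit EAG channels, so confirm unchanged secretion in an EAG-positive line lacking hERG1. Add another blocker and another secreted product. Without verified block, a flat ELISA remains inconclusive.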